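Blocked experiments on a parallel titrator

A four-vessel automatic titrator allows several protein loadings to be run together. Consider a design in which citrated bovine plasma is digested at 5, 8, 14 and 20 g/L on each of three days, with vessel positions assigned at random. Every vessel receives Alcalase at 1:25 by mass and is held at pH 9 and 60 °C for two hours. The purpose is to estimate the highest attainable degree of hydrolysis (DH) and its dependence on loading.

Dialyse the plasma before dividing it among days or vessels. Randomisation and blocking deal with differences between runs, but cannot remove a shortfall carried by the common stock. Untreated plasma yields around a third less DH than dialysed plasma at 5 g/L, and the deficit grows to around half at 20 g/L. Replicating an untreated series merely gives a precise picture of a false ceiling, followed by a decline that resembles substrate inhibition.

Begin with enough plasma for all twelve reactions. Place it in cellulose tubing of 14 kDa cutoff and dialyse against distilled water, replacing the water until conductivity is less than 1 µS/cm. That reading marks the end of the procedure, although salt removal is only one possible reason for the benefit. The proteins themselves could change during dialysis, so a quick desalting step should not be presumed to match it.

Next, pool the contents of the tubing and measure protein afresh. For a loading C and reaction volume V, take a stock volume of C × V divided by the new concentration. The enzyme mass is C × V divided by 25.

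Assign the vessels, equilibrate them at 60 °C and pH 9, add enzyme and record base delivery for two hours. Then calculate:

DH (%) = 100 × B × N / (α × M × h)

Here B is base volume in mL, N is its concentration in mol/L, α is the fraction of released amino groups that are deprotonated, M is protein mass in grams, and h is the peptide bond content in mmol per gram.

Expect values near 20% in all four vessels. The products will still differ, since lower loadings give a greater proportion of small peptides.

Untreated stock is the right choice for modelling a process that will use it, or when about 10% DH at 5–10 g/L is enough. To estimate attainable cleavage, run every block from the dialysed pool.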